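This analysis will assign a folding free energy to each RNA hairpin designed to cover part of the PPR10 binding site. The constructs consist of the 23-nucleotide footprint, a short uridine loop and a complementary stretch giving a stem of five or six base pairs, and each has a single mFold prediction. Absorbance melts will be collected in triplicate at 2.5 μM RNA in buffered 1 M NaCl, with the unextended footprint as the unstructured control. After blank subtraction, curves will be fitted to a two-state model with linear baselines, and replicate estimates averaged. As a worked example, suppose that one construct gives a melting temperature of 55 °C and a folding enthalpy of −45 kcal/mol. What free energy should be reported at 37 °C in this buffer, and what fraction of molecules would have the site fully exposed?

Your calculation assumes that the transition is intramolecular, so it is worth considering that any hairpin sequence can also pair with a second copy of itself. Here that dimer would contain two short stems separated by an internal loop. It has essentially the same base pairs per strand as the hairpin, and gains only by exchanging two hairpin loops for an internal loop and the cost of association. That gain is roughly a few kcal/mol, whereas substantial dimerisation at 2.5 μM would need about 7 to 8. Even in 1 M NaCl, hairpins should dominate. An unchanged melting temperature at tenfold higher concentration would confirm this.

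Stacking in the unpaired footprint also changes absorbance, but it does so gradually, and your linear baselines and unextended control address it. A transition at 55 °C leaves room for both baselines, and −45 kcal/mol is reasonable for five or six base pairs, so the two-state treatment is appropriate.

Neglecting any heat capacity change, ΔG = ΔH(1 − T/Tm) = −45 × (1 − 310.15/328.15), so you should report a folding free energy of about −2.5 kcal/mol at 37 °C in buffered 1 M NaCl. With RT at 0.616 kcal/mol, the folded-to-unfolded ratio is about 55. The fraction with the site fully exposed is therefore 1/(1 + 55), or about 1.8%, with the hairpin covering part of the site in the remaining 98%.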